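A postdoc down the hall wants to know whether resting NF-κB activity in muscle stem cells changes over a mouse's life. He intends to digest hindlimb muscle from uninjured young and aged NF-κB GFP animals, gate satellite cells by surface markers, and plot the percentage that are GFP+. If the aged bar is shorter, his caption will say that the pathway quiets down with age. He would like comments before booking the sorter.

The caption would rest entirely on a percent-positive value compared between ages. That value counts cells that are both inside the satellite gate and bright enough to detect, so it can part company with average activity. In the blood-forming stem cells of one NF-κB GFP mouse line, it declines with age while endogenous signs of basal signaling increase. Whether muscle behaves this way is not established, which makes a direct check worthwhile.

He should keep the booking and collect the cells as well as counting them. For every untreated mouse, he should note the GFP+ percentage, sort the whole satellite population regardless of color, and measure several NF-κB target transcripts in that fresh sample. Il6 belongs on the list, but needs company because other pathways also control it. He can then plot both kinds of measurement against age. If they head in opposite directions, the percentage cannot serve alone as his measure of signaling.

I would approve the plan with that addition and have him write the caption once the transcripts are in.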